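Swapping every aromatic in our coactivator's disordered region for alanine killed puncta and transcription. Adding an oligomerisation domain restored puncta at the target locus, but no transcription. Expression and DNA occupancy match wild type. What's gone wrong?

Probably nothing has gone wrong technically. My best bet is that swapping every aromatic removed two jobs, driving self-association and contacting the transcription machinery, and your oligomerisation domain restored only the first. Activation domains commonly use aromatics to bind Mediator and p300/CBP. So far, you've shown that clustering this mutant at the locus isn't sufficient, which leaves open whether wild type needs it.

There are three explanations worth separating, in this order:

- The puncta can't recruit partners. Stain for MED1, p300 and Pol II at the locus, or use ChIP-qPCR. If they're missing, fuse a short activation domain such as a minimal VP16 to the mutant, with and without the oligomerisation domain. Rescue would show that these puncta can support transcription, though it bypasses the native contacts.
- The added domain makes assemblies that are too rigid or tight, or obstructs the protein. Compare FRAP with wild type. If recovery is much slower, try lower valency, a longer linker or the other terminus.
- The alanines changed the region's overall behaviour, such as its helicity or compaction. A serine version or a milder substitution would test that.

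The quickest discriminating experiment is to put the same oligomerisation domain on the wild-type protein. If that kills transcription, the fusion is the problem. If it stays active, missing aromatic contacts become much more likely. Run the partner staining alongside, and read nascent RNA by intron FISH so you can score the very loci that carry puncta.

For the next constructs, go back to wild type and change one aromatic type at a time, since the two jobs may fall to different residues. Change the most abundant type to serine, sparing known motifs, and widen that only if puncta persist. Mutate the rarer types separately, as even a couple of tryptophans can matter for activity while being dispensable for condensation. Which type does what has to be tested for your protein. One variant that transcribes without puncta at matched expression argues against needing visible condensates.

If the types don't separate the jobs, restore aromatics in three or four blocks in the oligomerising mutant, starting with conserved ones near acidic residues and leucines. Test any active version with and without the domain. One that transcribes only when clustering is restored would support a requirement. If the two activities never separate, try an unrelated condensing region such as the FUS low-complexity domain, remembering that it activates transcription by itself.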